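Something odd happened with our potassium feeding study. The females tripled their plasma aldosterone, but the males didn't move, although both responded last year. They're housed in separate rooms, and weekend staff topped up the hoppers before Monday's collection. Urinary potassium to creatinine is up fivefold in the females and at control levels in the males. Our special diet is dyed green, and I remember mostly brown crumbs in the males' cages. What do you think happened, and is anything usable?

The males were most likely topped up with ordinary chow over the weekend. Brown crumbs and control-level urinary potassium both indicate that they were not eating the special diet before collection, and separate rooms would make that an easy mistake. Urinary potassium and aldosterone can fall back within a day or two, even if they had the right food earlier.

Check any remaining hopper food, compare diet stocks between rooms, and ask the staff which bag they used. If the hoppers did contain green pellets, look for weight loss suggesting refusal, in which case introduce the diet gradually next time. If the males had their own bag, check its label and lot too.

The female data are usable against their own controls, as are the control males. The treated males cannot support a conclusion about potassium responsiveness or a sex difference, and I would not relabel them as controls, because earlier exposure may have left adrenal changes. Report their exclusion as failed dietary exposure, supported by the urine results.

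Repeat the males with concurrent controls, including females if the sex comparison matters. Any surviving males could be reused after a washout. Leave labeled, preweighed food beside the cages, mark the cards "green diet only", and check spot urine the day before collection and the hoppers that morning.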